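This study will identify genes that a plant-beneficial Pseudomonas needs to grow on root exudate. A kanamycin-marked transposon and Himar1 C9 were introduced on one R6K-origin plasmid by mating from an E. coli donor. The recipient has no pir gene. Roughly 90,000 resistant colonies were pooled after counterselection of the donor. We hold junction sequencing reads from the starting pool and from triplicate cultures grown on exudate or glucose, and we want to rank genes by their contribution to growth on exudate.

**Delivery assessment.** C9 can be a liability when it and its transposon must persist on a replicating plasmid during expansion. Leaky expression may then cause losses that compound over generations, and hosts showing such decline call for E137K under promoter and riboswitch control. Here, the R6K origin cannot replicate without pir. The plasmid is a suicide vector in the recipient, so high activity during its brief stay is useful. We will analyse the C9 library as usual, with no redesign or donor passage test.

**Analysis.**

1. We will trim transposon sequence, discard vector reads, and map chromosomal junctions to TA sites.
2. We will subsample reads to check whether unique site counts plateau at the available depth.
3. We will normalise samples for depth and sum counts within each gene, flagging genes with too few starting insertions to assess.
4. We will calculate log2(exudate/glucose) for each gene, test differences by permutation, and control the false discovery rate at 5%.
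5. We will rank significant genes by depletion and confirm leading candidates with individual mutants.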